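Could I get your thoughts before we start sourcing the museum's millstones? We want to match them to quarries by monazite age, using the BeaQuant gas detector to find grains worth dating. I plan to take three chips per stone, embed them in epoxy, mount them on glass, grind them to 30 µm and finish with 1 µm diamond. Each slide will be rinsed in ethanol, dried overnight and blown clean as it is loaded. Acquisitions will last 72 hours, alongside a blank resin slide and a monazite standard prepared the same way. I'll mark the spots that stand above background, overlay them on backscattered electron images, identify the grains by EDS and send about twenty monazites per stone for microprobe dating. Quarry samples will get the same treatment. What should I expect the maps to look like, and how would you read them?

Expect sparse clusters of counts over a thin scatter, with little trace of grain shape. A 50 µm monazite with several percent thorium might give a few tens of detected alphas in 72 hours, although that could be out severalfold. Granite may show many such spots, sandstone a few along heavy-mineral layers, and basalt or chert perhaps none. If your settings admit betas, potassium feldspar and mica will add a diffuse glow.

A spot need not be monazite. Zircon, xenotime, allanite, thorite and uranium-bearing iron oxides all emit, and a tiny thorite can match a much larger monazite. Brightness therefore cannot identify a grain, but your EDS step will. In zircon-rich rock, many of the weaker spots may be rejected there.

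Some counts may have no mineral source at all. Drying in room air and blowing on an insulating slide can attract radon daughters. Most of that activity dies within a few hours, however, and your identically prepared blank should show its scale, along with any contribution from the glass and resin. A radioactive dust speck could mimic a grain on the map, but would fail at the overlay, costing only a little microscope time. A spot with nothing beneath it could equally be a grain buried within the section, which you couldn't probe anyway.

The maps will favour large, thorium-rich monazites, so there is some risk of missing a fine-grained or thorium-poor generation. Because the quarry samples pass through the same selection, the comparison should remain fair, though twenty grains will establish the main age groups better than their proportions.

I would go ahead as planned. Use the standard to learn what a real cluster looks like and the blank to judge background, then treat each cluster, faint or bright, as a place to look. Let EDS decide which grains are monazite, and base the quarry matches on their ages.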